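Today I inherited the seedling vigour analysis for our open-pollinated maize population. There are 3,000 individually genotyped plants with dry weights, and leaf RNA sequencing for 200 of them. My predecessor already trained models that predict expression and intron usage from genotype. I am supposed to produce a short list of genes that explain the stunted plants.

An allele can shift splicing stepwise with each copy while harming growth only when both copies are present. So I can keep those dosage models and feed them recessive GWAS statistics, since both can point to the same haplotype. With additive statistics alone, I would lose about two thirds of the signal from a recessive allele at 20% frequency.

I need three kinship-adjusted scans, coding reference homozygote, heterozygote and alternate homozygote as 0/1/2, 1/0/0 and 0/0/1. Minor alleles and tested homozygotes must exceed about 0.5%. Per variant, I take the more significant recessive result, negating 1/0/0 effects.

If those peaks are stronger, that entire table, with no P cutoff, becomes my input for expression and splicing S-PrediXcan and for colocalization. Loci that fit additively stay additive. I will shortlist Bonferroni-significant genes with PP.H4 above 0.8, then condition on the shared variant and plot weight by genotype.

The gene P values will be approximate, and support comes from one cattle breed, so I must check off-peak inflation in maize myself.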